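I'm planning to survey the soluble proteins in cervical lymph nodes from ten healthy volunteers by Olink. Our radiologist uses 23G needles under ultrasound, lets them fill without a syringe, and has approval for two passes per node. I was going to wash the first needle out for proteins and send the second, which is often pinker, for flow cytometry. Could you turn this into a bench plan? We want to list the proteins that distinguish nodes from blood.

Take your main protein sample from the second needle. A needle carries only microliters, which washing dilutes roughly a hundredfold, so recovering too little is a greater risk than a pink tint. First passes tend to give weaker profiles that agree less well between people.

1. Use a fresh needle for each pass, and flush each four times with 1 mL of ice-cold PBS into separate tubes.
2. Spin at 400 g for five minutes. Freeze the supernatants individually at −80°C, and pool only the cells for cytometry.
3. Assay pass two, flush one, noting its color without rejecting it for redness.
4. Fill a matching needle with each volunteer's finger-prick blood, flush with 1 mL of PBS, and process it identically.
5. With one detection rule, list proteins present in the aspirate but undetected in that control. These are probably enriched, though not necessarily secreted locally.

Support for the second pass is still limited. In your earliest volunteers, run both first flushes and compare the length of that list, overall abundance, and correlation between donors.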